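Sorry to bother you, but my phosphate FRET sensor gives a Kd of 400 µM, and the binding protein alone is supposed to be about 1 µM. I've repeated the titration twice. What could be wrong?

The likeliest explanation is that the fusion really has weakened binding, because fluorescent proteins can hinder closure of the cleft. A 400-fold shift is large, though, so check these before redesigning.

- You may have an affinity mutant. Phosphate sensors are often deliberately weakened for use in cells, so compare your sequence with the wild type and revert any pocket mutations.
- Contaminating phosphate may already saturate the tight site, leaving you fitting a weak, nonspecific effect. Suspect this if the ratio change is small or the protein has seen PBS. Dialyse extensively into HEPES or MOPS in clean plasticware, and check the buffers with malachite green.
- The phosphate stock may be shifting pH or ionic strength, which affects YFP. Match its pH to the buffer, run a matched salt titration, and excite YFP directly to check that its brightness stays constant.

The most useful next experiment is to titrate freshly dialysed sensor, at about 100 nM, from 10 nM to 10 mM phosphate. A new transition near 1 µM points to contamination. If 400 µM persists with clean controls, measure the unfused protein in the same buffer by calorimetry. Tight binding there implicates the fusion, so lengthen the linkers or move the attachment site.

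For cytosolic imaging, you may not want tighter binding, since phosphate there is typically around millimolar.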